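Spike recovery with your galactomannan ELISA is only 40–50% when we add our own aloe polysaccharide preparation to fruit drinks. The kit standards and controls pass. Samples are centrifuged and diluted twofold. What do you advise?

First check how your preparation reads in assay buffer. Aloe polysaccharide is mainly acetylated mannan, so it may respond less strongly than the kit's galactomannan standard. Run the same spike in buffer and in drink, before and after centrifugation, subtracting unspiked values.

1. If buffer also gives 40 to 50%, the cause is antibody response or preparation purity. Calibrate with your own aloe material. Acetyl esters may hide epitopes, though some antibodies need them, so compare untreated and deacetylated aliquots (try 0.1 M NaOH, one hour, 37°C, then neutralize). If signal rises, treat samples and standards alike.
2. If only the drinks read low, suspect acidity or polyphenols, since twofold dilution is slight. Neutralize to about pH 7 and test 1:5, 1:10 and 1:20 in assay buffer.
3. If only the spike added before centrifugation reads low, it's leaving with the pulp. Dilute and mix thoroughly before spinning.

Aim for 80 to 120% recovery. If dilution costs too much sensitivity, prepare aloe standards in a matching aloe-free drink.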